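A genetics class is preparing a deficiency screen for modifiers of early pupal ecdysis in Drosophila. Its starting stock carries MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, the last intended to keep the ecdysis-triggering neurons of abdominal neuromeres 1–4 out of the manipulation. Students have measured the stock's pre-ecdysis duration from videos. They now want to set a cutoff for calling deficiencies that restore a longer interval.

Rebuild the stock with Pburs-Gal80 or Burs-Gal80 before setting any cutoff.

**1. Why replace the line that matches these neurons' marker?** CCAP-Gal80 lets some MIP-Gal4 activity through there. The cells also express bursicon, and both bursicon lines suppress that activity.

**2. How could this mislead the screen?** Silencing these cells delays ecdysis, so a deficiency that worsens the leak might resemble a rescue.

**3. What should precede the new baseline?** Because the ranking relies on larval staining, check a MIP-driven GFP reporter at pupal ecdysis. Protected cells should show peptide alone, while targets keep GFP.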